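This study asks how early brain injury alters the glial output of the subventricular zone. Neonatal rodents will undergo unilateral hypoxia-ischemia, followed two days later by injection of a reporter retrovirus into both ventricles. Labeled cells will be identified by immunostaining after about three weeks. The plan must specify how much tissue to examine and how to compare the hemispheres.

Budget for fewer labeled cells in the injured hemisphere, and accompany every fate percentage with a count. Equal sampling will probably leave that side short, because the vector mainly enters dividing progenitors, which the insult depletes. Expansion of the rare surviving stem cells is unlikely to compensate so soon.

**Sampling.** A pilot collected 48 hours after injection will provide R, the injured labeled count divided by the contralateral count. We will examine about 1/R times as much injured tissue. The pilot governs this choice because support for the deficit is confined to one model and injection time.

**Outcomes.** We will recalculate R at the endpoint for each region, correcting for the amount sampled. The relative number of each cell type will be R × (injured fraction / contralateral fraction). Weakly stained and marker-negative cells will be tallied separately, and hypoxia-only shams will test the baseline.

**Interpretation.** A larger share will be called an increase in cells only when that product exceeds 1. Selective death will be considered before any claim of altered fate.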